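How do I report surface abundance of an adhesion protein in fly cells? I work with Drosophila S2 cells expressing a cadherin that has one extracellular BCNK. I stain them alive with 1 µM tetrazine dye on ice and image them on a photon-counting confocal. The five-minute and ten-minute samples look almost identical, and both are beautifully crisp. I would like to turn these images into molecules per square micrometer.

Most people would take the steady signal as completion, confirm it with a solution rate constant, and count dyes as proteins. That can undercount severalfold. Live-cell labeling tends to surge for a minute or two and then creep, which resembles saturation even with four fifths of the sites unlabeled. Pushing time, temperature or concentration pays progressively less, and extra dye may injure the cells.

Give your cadherin a cytoplasmic eGFP instead. At your imaging settings, use solution fluorescence correlation spectroscopy to find B, the count rate per particle, for both fluorophores. Unquench the dye beforehand with 500-fold excess BCNK for 30 minutes.

Next, image the equators of 15-40 cells and apply a shared membrane mask. For each channel, N = mean counts / (pixel dwell time × B). Divide the eGFP result by 0.8 for dark molecules. Your labeled fraction is N(dye) / N(eGFP), and abundance is N(eGFP) / (πw₀z₀), using the lateral and axial focal radii.

The evidence for low yields is limited, mixed and drawn from mammalian cells, so let this measurement decide for S2.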